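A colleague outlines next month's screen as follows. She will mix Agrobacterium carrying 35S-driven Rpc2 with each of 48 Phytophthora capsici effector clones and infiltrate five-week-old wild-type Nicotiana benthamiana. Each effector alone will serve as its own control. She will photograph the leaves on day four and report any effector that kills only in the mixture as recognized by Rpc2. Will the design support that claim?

It will not. Rpc2 activates N. benthamiana's own NRC helpers and kills without an effector, so every mixture will look positive, and her controls will not reveal why. A different promoter may not stop this.

She should co-deliver Rpc2, 35S-driven Solanum americanum NRC2 and each effector into nrc2/3/4 knockout leaves at an OD600 of 0.2. At three days, death there depends on the effector, although a healthy spot does not exclude recognition. I recommend switching, adding a control with only sensor and helper, and retesting hits with an unrelated sensor and the same helper.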